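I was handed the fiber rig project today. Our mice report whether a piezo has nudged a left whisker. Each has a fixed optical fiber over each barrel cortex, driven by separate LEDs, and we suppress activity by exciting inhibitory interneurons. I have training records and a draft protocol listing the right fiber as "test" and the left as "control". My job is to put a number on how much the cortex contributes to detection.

My first worry is that "control" label. Suppressing either hemisphere alone might tip downstream competition, however the light arrives. The right fiber could encourage "no" and the left "yes", so their difference could look impressive with hardly any sensation lost.

I therefore need trials with both LEDs on, shuffled among right-only, left-only, off-brain light and dark trials. Each fiber must keep the same output whether used alone or paired, and I'll record to confirm comparable suppression. Every condition gets all amplitudes, blanks included.

Could modeling spare me the extra condition? No, because one-sided data can miss a small sensitivity loss. I'll regress the log odds of "yes" on amplitude for each condition, comparing intercepts and slopes with dark trials.

Other groups' results are mixed, and the support comes from a different opsin, so I must see for myself whether intercepts and false alarms shift oppositely with single fibers and recover with both. If so, the remaining bilateral slope loss is my number. I'll use pilot variability to size the cohort, expecting that loss to be modest.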